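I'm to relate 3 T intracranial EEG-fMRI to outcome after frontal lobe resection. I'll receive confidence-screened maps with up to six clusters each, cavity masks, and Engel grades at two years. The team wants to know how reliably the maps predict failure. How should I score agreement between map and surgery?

Any score will squeeze varied cases into a few bins, and opposite tendencies within a bin offset each other. I remember that a receptor can appear idle when it both stimulates and inhibits production of the same messenger.

A "peak spared" bin would hold total misses, which tend to end badly, alongside resections of weaker clusters, which often end well, perhaps because electrodes dim the activation that matters. I'd underrate the maps.

I'll therefore predict failure only where no significant cluster was resected, and test those maps against peak-resected ones with Fisher's exact test, Engel I–II versus III–IV. Partial overlaps and weaker-cluster resections get their own rows, marked indeterminate. Since labs report conflicting results, I'll check whether those rows really differ from total misses in our patients.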